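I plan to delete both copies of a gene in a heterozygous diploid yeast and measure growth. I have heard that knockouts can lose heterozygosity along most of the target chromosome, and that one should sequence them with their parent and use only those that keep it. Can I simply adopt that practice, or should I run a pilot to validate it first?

Knockouts are the clones that survive editing and pass PCR, which misses loss of heterozygosity (LOH). Every one can carry chromosome-scale LOH, as happens at *KSR1* in SC5314-derived *Candida albicans*. Survival may require it, or construction may produce it. Either way, such clones prove neither that the parent can spare the gene nor that the deletion explains their growth.

So yes, adopt the practice without a pilot, although it cannot guarantee you a usable clone. Look for runs of parental heterozygous sites where only one allele remains, and draw your conclusions from knockouts free of them.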